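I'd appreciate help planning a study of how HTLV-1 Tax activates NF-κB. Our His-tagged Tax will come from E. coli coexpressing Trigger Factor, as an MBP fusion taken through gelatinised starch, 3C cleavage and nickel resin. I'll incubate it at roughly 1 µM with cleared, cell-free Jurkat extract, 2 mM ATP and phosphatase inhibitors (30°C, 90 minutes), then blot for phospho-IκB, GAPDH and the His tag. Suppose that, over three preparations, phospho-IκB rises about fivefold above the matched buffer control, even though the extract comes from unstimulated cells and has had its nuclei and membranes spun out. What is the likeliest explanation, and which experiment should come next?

Let's draw what remains in the tube after the spin. We have lost receptors and nuclei, but we still have the IKK complex with NEMO, IκB bound to NF-κB, ubiquitin and its conjugating enzymes, and we have supplied ATP. Tax acts downstream of receptors, binding NEMO and promoting ubiquitin-dependent IKK activation. None of that requires prior stimulation or transcription, and the soluble machinery can support it.

Could something from E. coli be responsible instead? Endotoxin may well survive purification, but it signals through membrane-bound TLR4, and even intact Jurkat cells respond poorly to it. Bacterial metabolites with cytosolic sensors, such as ADP-heptose, should be largely washed away over two affinity steps. Residual Trigger Factor, MBP and 3C protease offer no obvious route to IKK. To explain a fivefold rise, a contaminant would have to be both well retained and strongly active in cytosol, which makes this an unlikely explanation.

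We might also wonder whether ninety minutes with ATP and phosphatase inhibitors simply lets basal phosphorylation accumulate. It probably does a little, but our matched buffer control has the same opportunity, so that cannot account for the difference.

The likeliest explanation is therefore that recombinant Tax activates IKK using soluble components of the extract. Next we should titrate wild-type Tax alongside the identically purified, NF-κB-defective M22 mutant, matching their amounts on the His blot and adding blots for phospho-IKK and total IκB. We expect a dose-dependent response to wild type, with M22 staying near the buffer control. That would tie the signal to Tax's known NF-κB function, and we could then move on to mechanism by depleting and restoring NEMO.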